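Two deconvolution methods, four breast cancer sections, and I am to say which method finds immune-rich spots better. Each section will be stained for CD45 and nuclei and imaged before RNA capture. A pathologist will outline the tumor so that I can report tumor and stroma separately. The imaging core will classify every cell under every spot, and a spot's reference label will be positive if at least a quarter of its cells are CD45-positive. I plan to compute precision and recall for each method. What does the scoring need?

The reference labels come from a cell count under every spot, on the very section that is sequenced. That settles what a negative means here.

Benchmarks like this go wrong when the positives are a pathologist's immune outlines and the negatives are whatever is left over. On breast cancer sections those outlines can omit whole infiltrates, and a method that finds them is charged with false positives. With labels of that kind, I would have strong unmarked predictions regraded blind before calling them errors.

None of my spots becomes negative by being left out of a drawing. Each negative has had its cells counted and has fallen below the threshold. The pathologist's outline only decides whether a spot goes in the tumor table or the stroma table, and an infiltrate gets counted on either side of it.

So the ordinary scoring is right. I'll count each call on a reference-negative spot as a false positive, compute precision as TP/(TP + FP) and recall as TP/(TP + FN), and compare the two methods in each compartment.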